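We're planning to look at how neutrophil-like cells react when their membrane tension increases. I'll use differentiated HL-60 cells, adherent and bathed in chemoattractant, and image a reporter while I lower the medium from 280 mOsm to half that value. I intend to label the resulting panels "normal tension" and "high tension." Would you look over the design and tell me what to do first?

Start by testing that second label. Under your conditions, half-strength medium leaves HL-60 cells polarized and their tether force not measurably raised. Quarter-strength medium, at 70 mOsm, increases force and ends polarity. Reports from different labs conflict, so use an AFM to compare force in your cells before dilution, just afterward and at five minutes. Test both strengths and an isotonic addition, with the chemoattractant concentration unchanged. If half strength raises force, keep your design. If only quarter strength does, work through the intervening doses and give the "high tension" label to the mildest effective one.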